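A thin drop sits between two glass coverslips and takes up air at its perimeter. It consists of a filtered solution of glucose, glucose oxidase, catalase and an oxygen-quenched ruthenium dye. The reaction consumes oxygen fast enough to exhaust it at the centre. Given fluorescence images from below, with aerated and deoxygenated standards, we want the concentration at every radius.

Background-corrected intensity is I = T·I₀/(1 + Kc), where T is optical transmission, I₀ the unquenched signal and K the quenching constant. In bacterial drops, anoxic cells settle and lower T locally, imitating oxygen and making a mask necessary. This filtered solution contains nothing to settle, so T matches the standards and cancels.

Dividing by the aerated signal gives F = (1 + Kc_sat)/(1 + Kc). At zero oxygen, F₀ = 1 + Kc_sat. Eliminating K yields c/c_sat = (F₀/F − 1)/(F₀ − 1). Apply this to every pixel, including the exhausted centre.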